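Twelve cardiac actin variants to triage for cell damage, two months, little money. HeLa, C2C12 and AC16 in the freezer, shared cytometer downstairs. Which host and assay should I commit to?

I'd commit to AC16 with transient transfection and annexin V plus a viability dye on the cytometer. It is human, cardiac-derived and cheap to run, though it lacks organised sarcomeres, so a negative won't clear a variant.

1. Express untagged ACTC1 with GFP from a separate promoter or IRES, since tags can disturb actin.
2. Spend two weeks piloting empty vector, wild type and a known pathogenic variant, with staurosporine as a staining control. Start at 500 ng DNA per well in 24-well plates, and reduce it until wild type resembles vector.
3. Run all twelve in three independent transfections, reading at 48 hours. Collect the floating cells, detach gently, and compare death at matched GFP brightness.
4. Use the remaining weeks to confirm the top three or four, and stain all twelve with phalloidin, since variants may disrupt filaments without killing.

Switch to C2C12 if AC16 transfects poorly or the pilot shows no separation. After five to seven days in 2% horse serum, myotubes are better for judging myofibril incorporation, but need microscopy instead of flow. Skip HeLa, whose easy transfection doesn't make up for having no muscle context.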